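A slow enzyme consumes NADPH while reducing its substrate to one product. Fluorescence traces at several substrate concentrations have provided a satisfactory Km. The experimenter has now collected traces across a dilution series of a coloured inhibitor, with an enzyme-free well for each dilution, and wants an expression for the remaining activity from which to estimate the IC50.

Ordinary blank subtraction fails when background variation outweighs turnover. Write the corrected decline as S = a × v + e, with a the fluorescence per unit NADPH, v the rate and e the drift difference between wells. A quenching inhibitor reduces both a and v, so a faster-fading blank makes S negative, however good the Km was. Recalibration gives S/a, which remains negative.

Product concentration, P = v × t, has no such drift term. Stop all reactions at one time t within the linear phase, measure P by chromatography and mass spectrometry, and fit 100 × P/P(uninhibited) against dose.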